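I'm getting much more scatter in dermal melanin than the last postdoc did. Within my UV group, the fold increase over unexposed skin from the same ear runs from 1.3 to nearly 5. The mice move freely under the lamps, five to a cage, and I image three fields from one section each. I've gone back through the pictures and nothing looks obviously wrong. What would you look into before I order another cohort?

I'd suspect sampling first. Dermal melanin is patchy, and dividing by a small, noisy control value magnifies the scatter. Plot exposed and unexposed values separately, per millimeter of ear. If your unexposed skin is the shaded face, its dermal melanin can fall with repeated UVB, at least in C57BL/6J mice, inflating and spreading the ratios. Compare each face and their sum with sham-irradiated mice, and include shams in any new cohort.

Then recut your two highest and two lowest animals, taking three sections at least 100 µm apart at a matched distance from the tip. Stain together and score the full length blind. If they converge, resample the remaining blocks.

If they stay apart, look at dose, since mice huddle and shade each other. Check for cage or scratching effects, and next time use individual compartments, rotated under warmed, metered lamps.

Rescoring the postdoc's slides would also show whether the difference is simply in the analysis.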